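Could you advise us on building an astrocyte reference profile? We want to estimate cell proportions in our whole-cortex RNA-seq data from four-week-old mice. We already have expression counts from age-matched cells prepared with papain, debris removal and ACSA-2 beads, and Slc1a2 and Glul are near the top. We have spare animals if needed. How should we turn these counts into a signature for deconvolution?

Make a new reference from suspensions depleted of O4-positive cells before ACSA-2 labelling. Your present samples could be only around 60% astrocytes, with oligodendroglia supplying a third of the cells. High Slc1a2 and Glul would not reveal this. A mixed signature can credit oligodendrocyte RNA to astrocytes and distort both estimated proportions.

Take the cleared suspension through 10 minutes of Fc block and 15 minutes with anti-O4 beads, both at 2–8°C. Wash it and run it over an MS column on the magnet. Your astrocytes are in the effluent and the three 500 µL washes. Pellet them, label for 15 minutes with 10 µL ACSA-2 beads in 100 µL total, wash, and select over two fresh columns.

I would budget for roughly 85% astrocytes and 6% O4-positive cells, though the evidence is slim. Keep part of your first suspension undepleted and compare the products by ACSA-2, O4 and viability staining.

When choosing signature genes, leave out myelin and microglial transcripts. Some oligodendroglia will remain, and these beads do not remove microglia.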